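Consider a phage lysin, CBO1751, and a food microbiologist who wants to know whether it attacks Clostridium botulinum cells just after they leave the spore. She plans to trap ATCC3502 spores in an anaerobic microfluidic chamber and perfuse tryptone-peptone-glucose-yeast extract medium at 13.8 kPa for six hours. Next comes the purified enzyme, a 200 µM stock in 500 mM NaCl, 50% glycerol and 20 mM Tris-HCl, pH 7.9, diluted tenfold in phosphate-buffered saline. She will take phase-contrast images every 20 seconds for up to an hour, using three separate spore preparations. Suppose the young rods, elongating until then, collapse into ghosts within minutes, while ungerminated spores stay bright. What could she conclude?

I'll follow the enzyme first. Tenfold dilution gives 20 µM lysin, with 5% glycerol, about 50 mM extra NaCl and 2 mM Tris. Some protein may stick to the tubing, but that would weaken or delay an effect. The rest reaches exposed peptidoglycan on young rods, while the coat keeps it out of dormant spores.

Could the carrier make ghosts? Glycerol at roughly 0.7 M and the extra salt initially draw water out, and glycerol then equilibrates, so I'd expect brief shrinkage without bursting. Losing nutrients or meeting oxygen can trigger clostridial autolysis, but that is usually slower and more scattered than collapse within minutes. Flow is an unlikely culprit after six hours of tolerated perfusion. Matched anaerobic buffer without enzyme would confirm this cheaply.

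Then I follow the cell contents into the image. Washed-out cells would simply vanish, whereas ghosts mean that envelopes stayed behind while cytoplasm escaped. Bright spores have kept their dehydrated cores, although brightness doesn't measure viability.

So she could reasonably conclude that 20 µM CBO1751 rapidly lyses newly outgrown ATCC3502 cells under these conditions, leaving dormant spores visibly intact. That wouldn't yet establish activity before emergence from the coat, or in food.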